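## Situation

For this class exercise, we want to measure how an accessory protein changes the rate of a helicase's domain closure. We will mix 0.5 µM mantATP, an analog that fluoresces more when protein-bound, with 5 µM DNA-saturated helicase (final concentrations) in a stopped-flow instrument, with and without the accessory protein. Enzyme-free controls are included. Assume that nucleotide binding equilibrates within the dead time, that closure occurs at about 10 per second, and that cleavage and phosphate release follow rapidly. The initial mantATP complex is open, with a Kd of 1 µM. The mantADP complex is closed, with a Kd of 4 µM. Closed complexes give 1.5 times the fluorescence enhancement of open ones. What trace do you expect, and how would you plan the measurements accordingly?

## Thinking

The natural expectation is a fluorescence rise at about 10 per second, because closed complexes are brighter. However, the signal also depends on how much nucleotide stays bound, and affinity weakens during the reaction.

With 5 µM helicase, 0.5 µM nucleotide and a Kd of 1 µM, the binding quadratic gives about 82% bound at the end of the dead time. Taking the open enhancement as one, your starting signal is 0.82. After closure and hydrolysis, the Kd is 4 µM and about 54% is bound. Multiplying by 1.5 gives 0.81, so the gain in brightness is almost exactly canceled by dissociation.

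Could a transient rise survive? It would if mantADP lingered before dissociating, but your assumption of rapid binding equilibration, applied to both nucleotides, excludes that. Fast cleavage and phosphate release also prevent a bright, closed mantATP intermediate from accumulating. Repeated turnover cannot help, since enzyme is in tenfold excess and each nucleotide is hydrolyzed once.

I therefore expect a jump above the enzyme-free control within the dead time, followed by an essentially flat trace, even though closure proceeds normally. I am confident of this under your assumptions, although small errors in the constants would leave a slight rise or fall. If the accessory protein changed only an affinity, a phase could appear and be mistaken for stimulated closure.

Averaging will do little for so small an amplitude, but changing occupancy will restore it. At 20 µM helicase, binding falls only from 95% to 83%, so the enhancement rises from 0.95 to about 1.25. At 40 µM, it rises from 0.98 to about 1.36. The observed rate is roughly the closure rate multiplied by the fraction of mantATP bound, giving about 9.5 and 9.8 per second.

Run the comparison at 20 µM DNA-saturated helicase, with accessory protein scaled up to match, and fit about half a second of data to an exponential. Because that protein could shift the affinities, repeat both conditions at 40 µM. Rates that barely change between the two concentrations can then be compared as closure rates.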